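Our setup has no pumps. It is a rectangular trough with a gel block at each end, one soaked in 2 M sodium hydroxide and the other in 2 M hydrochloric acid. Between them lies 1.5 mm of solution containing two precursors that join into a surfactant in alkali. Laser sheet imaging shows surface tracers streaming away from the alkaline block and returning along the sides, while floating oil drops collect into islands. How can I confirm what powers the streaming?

Most people would first measure the surface tension of the alkaline and acidic mixtures and take a large gap as confirmation. That gap is only an upper bound on the difference across your trough, and it says nothing about competing forces. Even without pumps, the blocks release dense solutions that can set the layer circulating.

Instead, prepare two more troughs with identically loaded blocks and the same depth, each lacking one precursor. Image them at the same time after loading as the complete mixture. Average tracer velocities over about two minutes, and count islands as a separate outcome. Streaming that persists in both troughs does not require the surfactant, even if the islands do. Check whether its speed changes, and swap the blocks to exclude a quirk of the trough.

Next, compare Δρgh³/(48μL) with your measured speed, where Δρ is the horizontal density difference, h depth, μ viscosity and L block spacing. Agreement only makes buoyancy plausible. Test it by matching the soaking solutions and bath in density with a solute of little surface activity, which should weaken buoyant streaming.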